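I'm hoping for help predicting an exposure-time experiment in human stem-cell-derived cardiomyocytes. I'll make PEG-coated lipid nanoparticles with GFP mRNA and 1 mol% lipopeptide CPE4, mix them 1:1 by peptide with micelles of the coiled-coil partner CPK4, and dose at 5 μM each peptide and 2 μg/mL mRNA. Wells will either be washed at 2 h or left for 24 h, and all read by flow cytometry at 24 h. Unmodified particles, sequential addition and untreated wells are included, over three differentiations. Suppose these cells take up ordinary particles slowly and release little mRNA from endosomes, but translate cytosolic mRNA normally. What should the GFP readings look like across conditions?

Within minutes of mixing, a particle's CPE4 begins pairing with CPK4. That might seem to use up the peptides before they reach a cell, but pairing is reversible, and CPK4 brings a lipid anchor and a lysine-rich sequence with membrane affinity. Losing the benefit would require nearly all of this to be sequestered, or the particles to clump heavily. PEG makes gross clumping less likely, though I would keep the premixing interval short and check size.

Over the first two hours, a cardiomyocyte should therefore collect many more peptide-bearing particles than ordinary ones. Washing removes free particles, while bound and internalized ones can keep delivering, leaving 22 hours for stable GFP to accumulate. An unwashed cell continues receiving mRNA, although late arrivals have little time to yield fluorescence.

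That cell also spends all day in about 500 μM total lipid, as implied by 5 μM CPE4 at 1 mol%. Some stress is plausible, so compare viability and cell recovery, but it would have to suppress expression substantially to cancel the additional delivery.

I expect untreated wells at background and unmodified particles barely positive after the 2-hour exposure, improving but still low with 24 hours. Premixed particles should give clearly more positive and brighter cells at both exposures, probably highest at 24 hours, with much less than a twelvefold gain over 2 hours. Sequential addition should also beat unmodified particles, though its rank against premixing is less certain. Intensity will show the exposure effect best if the positive fraction plateaus.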